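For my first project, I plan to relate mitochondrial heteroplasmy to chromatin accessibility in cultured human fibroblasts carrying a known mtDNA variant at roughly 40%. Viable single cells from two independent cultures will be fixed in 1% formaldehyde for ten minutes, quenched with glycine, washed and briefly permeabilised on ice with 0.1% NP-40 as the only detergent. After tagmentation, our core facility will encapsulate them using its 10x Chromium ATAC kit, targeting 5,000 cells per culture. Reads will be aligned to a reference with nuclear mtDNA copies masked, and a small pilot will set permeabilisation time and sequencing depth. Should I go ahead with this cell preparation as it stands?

Your experiment depends on each cell's mtDNA staying with its nucleus until both receive the same barcode. A standard ATAC nuclear isolation would discard much of it, but you are fixing whole cells first, which holds mitochondrial contents in place. Brief treatment with NP-40 then admits the transposase, and you have omitted the Tween-20 and digitonin used in preparations that deplete mitochondrial reads.

Some mtDNA could still leak out and enter other cells' droplets, pulling their apparent heteroplasmy towards the 40% mean. Starting with viable cells, fixing before permeabilisation and washing should keep that contribution small. Crosslinking can cost some library complexity, but ten minutes in 1% formaldehyde followed by quenching is compatible with tagmentation and the 10x chemistry. The balance between access and leakage in fibroblasts is what your pilot will settle. At encapsulation, doublets will also blend genotypes, although at 5,000 cells they should make up only about 4% of barcodes before routine filtering.

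During sequencing, mitochondrial fragments may take a large share of the reads, which your pilot will account for when setting depth. You need those reads anyway: at 40% heteroplasmy, 100 independent fragments covering the variant give a sampling error of about five percentage points per cell. At alignment, masking prevents real mitochondrial reads from being lost to their nuclear copies. Reads from those copies may map to mtDNA instead, but hundreds to thousands of mitochondrial genomes per cell should swamp them for a variant this common.

The risk that this preparation loses or scrambles the link between heteroplasmy and accessibility is low. Go ahead as it stands, with the pilot you have planned.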